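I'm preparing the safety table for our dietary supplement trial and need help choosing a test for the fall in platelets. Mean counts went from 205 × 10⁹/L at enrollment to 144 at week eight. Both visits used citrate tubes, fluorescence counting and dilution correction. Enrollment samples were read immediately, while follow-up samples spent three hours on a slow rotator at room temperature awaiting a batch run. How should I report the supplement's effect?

Hold off on attributing this decline to the supplement, because handling could explain all of it. Three hours of rotation removes about 30% of countable platelets from citrate through clumping, twice the standing loss and beyond a 10–20% allowance. Your follow-up mean corresponds to roughly 144 / 0.70 = 206, which is normal and essentially unchanged.

Report the measured values alongside this approximation, then redraw and count immediately in citrate before testing for an effect. For future trials, EDTA tolerates rotation well. Magnesium sulfate holds steady upright but drops much like citrate when rotated.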